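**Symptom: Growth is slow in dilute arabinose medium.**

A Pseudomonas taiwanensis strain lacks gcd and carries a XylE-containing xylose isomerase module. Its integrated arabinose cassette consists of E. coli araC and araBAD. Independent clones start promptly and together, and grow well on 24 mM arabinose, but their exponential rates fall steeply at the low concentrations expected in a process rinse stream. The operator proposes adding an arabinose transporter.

Rejecting the transporter as harmful would misread this case. That concern arises with long, variable lags, which call for finding a harmful component first. In this background, even single-copy, natively regulated araE can cause them, while araCBAD alone grows well on ample sugar. This strain has no araE and starts promptly, so limited uptake is a reasonable reading. Go ahead and add transport at graded, weak expression levels. Labs report mixed outcomes, so compare each variant's lag and rate with the current strain at your working concentration.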